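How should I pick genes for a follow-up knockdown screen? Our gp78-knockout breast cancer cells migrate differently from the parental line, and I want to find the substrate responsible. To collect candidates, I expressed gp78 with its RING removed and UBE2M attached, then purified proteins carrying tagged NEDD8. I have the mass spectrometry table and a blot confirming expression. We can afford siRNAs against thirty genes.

Most people would sort by enrichment and order the top thirty. That works only if the fusion actually transferred NEDD8, and membrane-embedded gp78 lacking its RING can be expressed yet barely active. Your table could largely reflect ordinary cellular neddylation and purification background.

Before buying anything, build CUE-only and CUE-through-G2BR fusions to UBE2M. Run them beside your current construct and unfused gp78 in the knockout cells, all with tagged NEDD8. Check expression, total NEDD8 conjugates and modification of FAF2. Although FAF2 is membrane-anchored, these little cytosolic pieces can label it. Keep only fusions that beat the baseline on both activity readouts. The evidence behind this recommendation is narrow, which is another reason to run those blots yourself.

If your original fails, repeat the proteomics with the active constructs and look for FAF2 and BAG6 as landmarks. Filter against unfused UBE2M and a binding-defective fragment, since CUE may capture other ligases' targets. Then choose your thirty, and confirm binding and gp78-dependent ubiquitination before calling any migration hit a substrate.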